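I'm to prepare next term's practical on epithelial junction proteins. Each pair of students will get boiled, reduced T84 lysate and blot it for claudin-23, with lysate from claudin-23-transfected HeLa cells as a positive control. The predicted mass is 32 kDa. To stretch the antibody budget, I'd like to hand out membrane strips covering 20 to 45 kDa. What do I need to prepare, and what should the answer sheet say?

Those strips could have the whole class concluding that T84 cells lack claudin-23. The HeLa control runs at 32 kDa, but the endogenous T84 protein runs at about 130 kDa in boiled, reduced samples, for reasons nobody has established. My control can't tell the students where to look, so they'll need uncut membranes covering roughly 15 to 250 kDa.

That high position comes from one antibody and one protocol, so I'll rehearse with our reagents. I need T84 cells carrying two independent shRNAs, separately, plus a non-silencing control, all harvested three to four days after confluence. I'll split each lysate in reducing sample buffer, boil half for 10 minutes, warm half to 37 °C, and run them together at 20 μg per lane. The band that falls with both shRNAs is ours. If it's high only after boiling, I'll suspect aggregation and drop boiling from the handout.

Each pair will get control and knockdown lysates. The answer sheet will ask for the knockdown-sensitive band, its apparent mass and the sample preparation.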